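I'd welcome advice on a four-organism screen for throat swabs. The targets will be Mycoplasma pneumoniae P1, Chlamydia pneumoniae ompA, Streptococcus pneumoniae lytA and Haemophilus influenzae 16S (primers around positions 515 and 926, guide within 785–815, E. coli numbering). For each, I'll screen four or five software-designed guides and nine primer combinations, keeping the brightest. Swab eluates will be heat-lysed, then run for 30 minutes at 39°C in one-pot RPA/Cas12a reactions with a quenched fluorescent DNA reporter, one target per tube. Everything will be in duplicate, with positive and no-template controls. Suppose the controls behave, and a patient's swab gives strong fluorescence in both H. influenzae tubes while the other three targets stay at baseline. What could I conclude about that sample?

I first want to know what makes this reaction specific to H. influenzae. The other three assays target protein-coding genes, but every bacterium has 16S. Positions 515 and 926 are classic universal primer sites, so I'd expect amplification from most throat bacteria. That leaves discrimination to the guide, yet 785–815 covers another highly conserved stretch, where the universal 785F and 806R primers bind.

Could a stray mismatch rescue it? It would have to suppress recognition of abundant streptococci, Neisseria and commensal Haemophilus, and this region offers almost no differences to exploit. Choosing the brightest guide doesn't select for specificity either. Even an imperfect PAM would affect target and commensals much alike. The controls only show that the reaction works and the reagents give no appreciable background, while the three negative assays say nothing about this one's specificity.

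So I'd conclude only that the swab contains amplifiable bacterial DNA, with the other three targets undetected. I'd expect healthy throats without H. influenzae to light up too. I'd redesign against a discriminating gene such as hpd, check it against H. haemolyticus, H. parainfluenzae and other oral flora, and retest the sample. Even then, a positive throat swab could reflect carriage.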